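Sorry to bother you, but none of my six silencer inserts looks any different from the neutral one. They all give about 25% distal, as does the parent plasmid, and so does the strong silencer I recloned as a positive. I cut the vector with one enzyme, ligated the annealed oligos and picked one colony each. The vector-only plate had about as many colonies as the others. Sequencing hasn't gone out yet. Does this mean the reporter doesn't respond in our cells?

No, most likely your clones are all empty vector. A singly cut plasmid recloses readily, and your vector-only plate shows that background could account for nearly every colony. That would explain why even the positive matches the parent.

Sequence the plasmids now, before transfecting again. For a same-day answer, PCR a short region across the site and run it beside the parent on 3% agarose.

If they're empty, recut to completion, dephosphorylate and gel-purify the vector. Phosphorylate the oligos with T4 kinase, because ligation will otherwise fail, and use about a fivefold molar excess. Screen six to eight colonies each, then sequence for orientation and copy number. Two enzymes with incompatible ends are better if available.

Only question the cells if a sequence-verified positive still gives 25%.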